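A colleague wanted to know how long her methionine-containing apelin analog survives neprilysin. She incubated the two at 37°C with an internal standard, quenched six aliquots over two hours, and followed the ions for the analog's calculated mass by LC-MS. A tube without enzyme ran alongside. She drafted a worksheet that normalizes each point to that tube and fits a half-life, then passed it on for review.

The worksheet would count oxidation as cleavage. Oxidized full-length analog is still uncut and can approach half the total within two hours. The enzyme-free tube cannot reliably correct this, because oxidation may depend on the enzyme preparation. Scan the first and last aliquots for forms heavier by 16 or 32 Da, then record those found in every aliquot. Add their areas to the unmodified area, divide by the internal standard area, and express the result relative to time zero. Fit a half-life only if that total falls, and confirm cleavage by finding fragments.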